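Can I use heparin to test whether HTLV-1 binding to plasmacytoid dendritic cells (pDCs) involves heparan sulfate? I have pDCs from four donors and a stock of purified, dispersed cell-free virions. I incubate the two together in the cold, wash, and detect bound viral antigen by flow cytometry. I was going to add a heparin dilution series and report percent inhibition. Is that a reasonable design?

Yes, that is a standard competition assay. Heparin can behave unexpectedly when HTLV-1 is embedded in the surface matrix of infected cells, or in isolated intact matrix. There it may fail to reach virions and promote adhesion instead. You are using purified, dispersed virions, so there is no matrix to shield them or to bridge to the pDC. Expect reduced binding if attachment depends on heparan sulfate.

1. Divide each donor's cells equally among tubes, keeping virus input and volume constant.
2. Preincubate the virions with your heparin dilutions, including a vehicle-only sample.
3. Prepare cells without virus, both with and without heparin, to establish staining background. Cells pretreated with the envelope's receptor-binding domain provide a useful comparison inhibitor.
4. Add the virus mixtures to the cells and incubate in the cold for your usual time, which limits uptake.
5. Wash every tube identically, stain for viability and CD123, and complete your usual fixation and viral antigen staining. Gate on single pDCs that were viable at staining.
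6. Confirm that the vehicle signal is well above background and below saturation.
7. Using the same fluorescence statistic throughout, calculate percent inhibition as 100 × [1 − (treated signal − background) / (vehicle signal − background)].
8. Plot inhibition against concentration for each donor, treating donors as your biological replicates. Fit a half-maximal concentration only if the curve covers enough of the range.

A dose-dependent fall can be read as ordinary competition. It shows that attachment is sensitive to heparin, which is consistent with a role for heparan sulfate. To implicate the cells' own heparan sulfate more directly, check whether heparinase pretreatment also lowers binding. Report the result as applying to free-virion attachment, since that is what you measured.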